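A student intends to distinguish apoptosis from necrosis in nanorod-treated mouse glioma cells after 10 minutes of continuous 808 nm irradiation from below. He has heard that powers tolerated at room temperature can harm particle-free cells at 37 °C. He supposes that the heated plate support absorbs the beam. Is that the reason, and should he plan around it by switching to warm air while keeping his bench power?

**Is the support responsible?** Possibly. The harm does occur in some mouse glioma cultures, but its cause is unsettled. Starting warmer could also let the beam heat cells to damaging temperatures.

**Would warm air and a bench temperature check suffice?** No. Changing heaters might not help, and power that adds only about 2 °C on the bench can still injure cells at 37 °C.

**What should he do?** He should test graded powers without nanorods in his final warm setup, comparing 24-hour viability with matched unirradiated wells. He should then treat below the first decline and stain laser-only controls too.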